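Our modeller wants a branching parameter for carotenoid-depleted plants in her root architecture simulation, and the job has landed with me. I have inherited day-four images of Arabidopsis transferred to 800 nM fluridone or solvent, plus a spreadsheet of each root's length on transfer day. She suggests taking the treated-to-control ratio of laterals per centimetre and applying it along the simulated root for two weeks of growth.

A root moved onto fluridone branches more along the part it already had and less along the part it makes next. If I supply one ratio, the simulation could add laterals to new growth exactly where the plant loses them. Using total counts might instead tell it that nothing happens.

So she needs two parameters. The plates are unmarked, but I can approximate each boundary by tracing the recorded transfer length down from the root–shoot junction. I will count emerged laterals and measure length on both sides, then calculate treated-to-control ratios for each side. The older part gets a count ratio, which poor elongation cannot inflate. For the younger part I will supply counts and lengths, so she can model elongation separately.

I must also warn her that the boost apparently comes from a passing rise in auxin and should not run for a fortnight. Growth inhibition deepens after roughly two and a half days, depending on conditions. One image date cannot establish that curve, so I will request a marked, daily series before we extrapolate.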